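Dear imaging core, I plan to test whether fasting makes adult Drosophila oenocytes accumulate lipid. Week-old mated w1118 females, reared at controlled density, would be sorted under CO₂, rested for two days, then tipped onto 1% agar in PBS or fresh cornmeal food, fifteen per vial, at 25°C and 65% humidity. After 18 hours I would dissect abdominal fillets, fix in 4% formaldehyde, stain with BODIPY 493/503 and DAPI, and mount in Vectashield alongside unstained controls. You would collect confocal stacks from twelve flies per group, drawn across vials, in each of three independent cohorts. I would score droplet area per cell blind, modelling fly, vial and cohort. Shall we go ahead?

Your comparison depends on the agar vials removing food without adding another substantial stress. Dehydration is the obvious candidate, but 1% agar supplies water, and 18 hours at 65% humidity is unlikely to dry it out. PBS adds salt that the cornmeal group does not receive in the same amount, but it is roughly isotonic and the exposure is short, so I would expect any effect to be small beside complete nutrient withdrawal. Two days is ample recovery from brief CO₂ sorting, and both groups are tipped into fresh vials.

Mated females will slow egg production when fasted, which redistributes lipid. That is part of their response to fasting, so it does not undermine your question. Well-fed females of this age should also mostly survive 18 hours, leaving little room for survivor bias.

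On the imaging side, adult oenocytes contain autofluorescent pigment that could be mistaken for droplets, but your unstained controls will show its contribution to the BODIPY channel. The neighbouring fat body is rich in lipid and becomes depleted during fasting, so its stray signal could differ between groups. Confocal stacks let you separate the tissues in depth, with position and nuclear appearance identifying the oenocytes, and any residual spillover would tend to obscure an increase. Fasting might also shrink the cells, which would inflate the fraction of area occupied by lipid, but your droplet area per cell does not depend on that denominator. Formaldehyde fixation without solvent extraction preserves droplets, and both groups share the same mountant.

I see no remaining risk large enough to justify changing the design, and I am fairly confident that it can show whether oenocyte droplets increase after an 18-hour fast in these females. Please go ahead as planned.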